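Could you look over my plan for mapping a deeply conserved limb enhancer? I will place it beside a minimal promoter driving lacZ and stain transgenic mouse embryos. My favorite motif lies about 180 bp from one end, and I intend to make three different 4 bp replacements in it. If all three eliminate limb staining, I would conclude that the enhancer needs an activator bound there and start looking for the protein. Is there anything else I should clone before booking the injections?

Yes, clone two truncations that remove the motif and its surroundings. A conserved mouse limb enhancer can be silenced by several different replacements at one site, yet still drive correctly placed expression with that whole end missing. Agreement among your three mutants therefore cannot establish a need for an activator.

Cut just past the motif for one truncation and somewhat farther in for the other, since an extra 40 bp can weaken expression. Inject both alongside the full-length enhancer and your replacements, which should preserve spacing. Keep the promoter, stage and staining conditions the same, and score both strength and position. A truncation result from another species or assay cannot stand in for yours.

If the replacements do nothing, look for redundant or other sites. If replacements and truncations both reduce staining, your activator reading is supported, allowing for the other sites that the cuts remove.

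If only the replacements silence the reporter, the likeliest reason is that the altered region shuts down the remaining enhancer. Invert roughly 50 to 80 bp around the motif, with and without one replacement, and repeat with different breakpoints. Should the unmutated inversion stay active and the mutated one regain staining, you can conclude that silencing depends on local arrangement, though not how. Should the unmutated inversion fail, choose new boundaries.

Before giving up on an activator, and particularly if nothing rescues, mutate the adjacent sites, each alone and together with your replacement. If staining rises or returns, pursue the possibility that your motif's activator counters a nearby repressor, with truncation removing both sites. If it does not, keep local disruption as your working model.

Any claim that the gene can do without this region requires editing the native enhancer, because a truncation can support a nearby reporter while largely failing a distant gene.

For now, book six constructs: wild type, three replacements and two truncations. Build inversions only if they disagree.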